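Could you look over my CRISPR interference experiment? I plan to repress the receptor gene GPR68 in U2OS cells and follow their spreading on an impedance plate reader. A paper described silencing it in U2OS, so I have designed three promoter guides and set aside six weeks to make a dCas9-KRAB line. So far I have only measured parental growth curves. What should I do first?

Find out whether there is any transcription to repress, which that paper cannot guarantee. Guides against a silent gene will probably yield nothing, or an off-target phenotype.

Download untreated U2OS controls from several unrelated RNA-seq studies and compute 1,000,000 × GPR68 / protein-coding total. If this is consistently below about one while the housekeeping gene TBP is well detected, choose an expressing line instead. Stocks vary, so let your own cells settle it. Commit the six weeks only after raw qPCR Cts and a validated protein assay show clear expression under your assay conditions.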